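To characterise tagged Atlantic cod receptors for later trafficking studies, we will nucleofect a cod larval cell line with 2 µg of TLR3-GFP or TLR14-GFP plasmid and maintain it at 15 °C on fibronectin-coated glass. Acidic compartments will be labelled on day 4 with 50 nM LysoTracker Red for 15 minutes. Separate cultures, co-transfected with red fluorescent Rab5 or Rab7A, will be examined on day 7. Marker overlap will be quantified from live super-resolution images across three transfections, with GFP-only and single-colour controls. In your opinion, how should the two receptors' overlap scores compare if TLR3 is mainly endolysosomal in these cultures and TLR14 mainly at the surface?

Let's draw the cell with the plasma membrane at the edge, Rab5 on early endosomes, and Rab7A and LysoTracker on the later, acidic compartments. An endolysosomal receptor should give puncta or rings at those internal structures, while a surface receptor should outline the cell.

We might first worry that acid will quench GFP exactly where we want to see TLR3. That would require most of the tag to face the lumen. TLRs are normally tagged at the C-terminus, which stays in the cytosol while the receptor sits in the limiting membrane. Assuming that usual design, we lose mainly the fraction sorted inside for degradation. A green ring around a red lumen can reduce pixel overlap at super-resolution, so we should also score association vesicle by vesicle.

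Next, could TLR14 appear endosomal? Some will be internalised during turnover, and in flat cells the surface lies optically close to the vesicles beneath it. However, a smooth membrane signal doesn't follow the punctate marker pattern, and the GFP-only control helps us gauge incidental overlap. Erasing the contrast would take a large internal pool, contrary to our premise.

Finally, we have the wait of four to seven days. Cells at 15 °C divide slowly, so useful expression can reasonably persist, and this is a normal culture temperature for cod, so we needn't expect the cold-induced trafficking block seen in mammalian cells. We simply compare the receptors within each marker and day.

We should therefore see higher overlap for TLR3-GFP than for TLR14-GFP, most clearly with LysoTracker and Rab7A. The Rab5 difference will probably be smaller, depending on how much TLR3 occupies early endosomes. TLR3's scores will fall short of perfect because some is still in the biosynthetic pathway, while TLR14's should be low but above zero.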